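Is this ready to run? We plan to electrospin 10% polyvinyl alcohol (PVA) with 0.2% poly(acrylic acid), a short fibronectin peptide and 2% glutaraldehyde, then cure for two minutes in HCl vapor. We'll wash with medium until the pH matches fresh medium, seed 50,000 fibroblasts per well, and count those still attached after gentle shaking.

Residual acid won't trouble your cells, given that pH endpoint. But you are counting on a cleanup to spare something that nothing anchors, and such steps seldom remove only their target. When EDTA is used to pull part of ATP synthase off cyanobacterial membranes, their loosely attached light-collecting antennae come off too, and the membranes underperform in dim light.

Your wash will carry off peptide along with acid. The fibers will look perfect, yet cells will attach no better than on plain PVA, making the peptide seem inactive. Adding more won't help.

You need one extra step, which works for unknown reasons. Keep the cured membranes dry under vacuum, and make their first soak 1 M NaOH for 12 hours at room temperature, wearing gloves and eye protection. That retains the peptide without separate coupling, and your medium washes can then follow.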